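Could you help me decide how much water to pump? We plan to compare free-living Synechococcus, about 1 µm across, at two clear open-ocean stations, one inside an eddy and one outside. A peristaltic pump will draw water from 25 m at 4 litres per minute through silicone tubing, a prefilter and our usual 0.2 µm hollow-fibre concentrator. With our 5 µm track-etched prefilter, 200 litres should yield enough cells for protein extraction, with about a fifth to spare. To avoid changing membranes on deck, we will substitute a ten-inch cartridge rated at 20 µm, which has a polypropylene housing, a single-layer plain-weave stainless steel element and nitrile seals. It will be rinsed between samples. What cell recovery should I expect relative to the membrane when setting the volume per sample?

Would a 20 µm screen retain cells that pass a 5 µm membrane? I would not expect so, since its openings are twenty times the cell diameter.

Could the rating mislead me? It could with a wound or melt-blown cartridge, whose deep fibre bed catches particles well below the nominal size. This element is a single woven layer, so it acts as a simple sieve, with little surface for adsorption.

Might a cake build up and trap small cells? That seems unlikely with clear ocean water and a ten-inch element, and rinsing prevents accumulation between samples. Even if the eddy is richer, I would expect the finer membrane to clog first.

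Could the materials harm the cells? Pumping takes 200 ÷ 4 = 50 minutes, but a housing holding about a litre exposes each cell for only 1 ÷ 4 of a minute. That brief contact with steel, polypropylene and nitrile should not cost cells, and the pump and tubing are unchanged.

What about the extra organisms between 5 and 20 µm? They will add some non-target protein, but they do not reduce the Synechococcus delivered. In clear water, I doubt they would appreciably foul a concentrator or graze down the sample during collection.

Does the margin cover a small error? With a fifth to spare, relative recovery could fall to 1 ÷ 1.2, or about 83%, before the sample ran short, and I see no likely loss that large. Nor would I count on a gain, because free-living cells already pass the membrane easily.

I would plan on essentially the same recovery, about 100% of the membrane value, and I am quite confident of that. Pump 200 litres per sample at both stations.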